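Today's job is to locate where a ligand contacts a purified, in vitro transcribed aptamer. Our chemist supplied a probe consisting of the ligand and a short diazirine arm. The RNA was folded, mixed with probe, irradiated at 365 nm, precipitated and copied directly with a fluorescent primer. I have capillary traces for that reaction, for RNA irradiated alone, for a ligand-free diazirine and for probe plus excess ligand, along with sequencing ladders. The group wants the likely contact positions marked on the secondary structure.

Before reading the traces, I should consider whether anything besides the ligand could be steering this probe onto RNA. That becomes a concern when a photoprobe carries desthiobiotin during irradiation. The tag or its linker can apparently make weak contacts that become covalent, and a pulldown then collects unrelated transcripts. The remedy there is to crosslink an alkyne version and attach the tag later.

This probe is just ligand and diazirine, however, and the readout is primer extension. No affinity tag was present at any stage. Adding a click reaction would cost material and solve nothing, so I'll do the ordinary analysis.

I'll align the traces to the ladders, normalize for total signal and subtract the stops seen with RNA irradiated alone. I'll keep peaks that are stronger with the probe than with the ligand-free diazirine and that shrink with excess ligand. Reverse transcriptase usually halts one nucleotide before an adduct, so I'll correct for that offset. Then I'll mark those positions as lying near the bound probe, since a crosslink shows proximity.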